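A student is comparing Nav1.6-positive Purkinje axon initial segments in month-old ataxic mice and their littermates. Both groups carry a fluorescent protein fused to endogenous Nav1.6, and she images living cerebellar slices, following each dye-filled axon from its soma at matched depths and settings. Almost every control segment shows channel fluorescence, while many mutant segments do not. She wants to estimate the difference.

The observed fraction equals the true fraction multiplied by the chance of detection. In immunostaining, paraformaldehyde or a weak antibody can lower that chance unequally, which calls for restaining with glyoxal and a better antibody, using Kv1.2-positive pinceaux as landmarks. Here the signal comes from a tag in living tissue, so neither cause operates, and the dye already identifies each axon.

The ordinary calculation therefore applies. Compute 100 × fluorescent segments / traced segments for each mouse, then report the genotype difference in detectable tagged channel, with a confidence interval based on animals.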